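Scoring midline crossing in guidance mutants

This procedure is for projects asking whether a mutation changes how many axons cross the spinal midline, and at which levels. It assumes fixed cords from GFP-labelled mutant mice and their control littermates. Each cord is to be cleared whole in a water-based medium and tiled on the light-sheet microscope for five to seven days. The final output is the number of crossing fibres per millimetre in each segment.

A hurried count could place a crossing defect in whichever segments were scanned last. In cleared mouse cord held in plain matching solution, GFP is dimmer late in the run, and thin crossing fibres may slip below detection. Steps 2 and 3 do most to prevent this.

1. Remove lipids from mutant and control cords on the same schedule. Unequal clearing would itself change how many fibres are visible.
2. Equilibrate the cords in matching solution containing 1% (w/w) EDTP (Quadrol). For 200 g, combine 50 g urea, 45 g sucrose, 45 g antipyrine, 20 g triethanolamine, 2 g EDTP and 38 g water. GFP fades less in this mixture and looks constant over approximately a week of tiled imaging.
3. Embed in 2% agarose made up in the step 2 solution. This way, the gel around the cord contains EDTP as well.
4. If the chamber holds an aqueous bath, consider adding EDTP to it. The aim is to limit washout, although this rests on reasoning and has not been confirmed to help.
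5. Measure refractive index and tissue size with EDTP present. Uncleared slices hardly change in area at this dose, but cleared cords may behave differently, and our counts are expressed per millimetre.
6. Find the weakest illumination that shows single crossing fibres, and hold it fixed for both genotypes. Light still bleaches treated tissue.
7. Keep waiting specimens in the dark, and log the order and time of the tiles. The log lets you compare any regional pattern with the acquisition sequence.
8. Count crossings blind to genotype, using a single detection rule, so that expectations do not influence borderline calls.

Before starting a run, check that both the solution and the gel are labelled as containing EDTP. If either was made without it, remake it and remount the cord.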